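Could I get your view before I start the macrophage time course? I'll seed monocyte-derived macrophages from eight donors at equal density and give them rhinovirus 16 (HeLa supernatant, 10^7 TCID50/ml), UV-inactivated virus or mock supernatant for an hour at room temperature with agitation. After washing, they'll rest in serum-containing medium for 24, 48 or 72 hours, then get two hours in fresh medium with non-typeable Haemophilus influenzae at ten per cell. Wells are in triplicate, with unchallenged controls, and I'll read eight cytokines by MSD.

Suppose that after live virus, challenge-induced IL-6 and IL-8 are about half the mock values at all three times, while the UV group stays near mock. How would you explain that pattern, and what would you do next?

A macrophage in this experiment first spends an hour cool and agitated in HeLa supernatant, then is washed and rewarmed. It may be briefly stressed, but mock-treated cells share that handling and all have at least a day to recover. Factors released by infected HeLa cells could also condition it, but the UV preparation carries much the same material and leaves the response intact. UV would have to destroy a suppressive factor as well as infectivity, which is possible but less likely.

Over the following days, the cell takes up virus, senses it and may produce interferon and other mediators. The question is whether it is still alive and attached at challenge, because equal seeding does not guarantee equal numbers later. Explaining the result this way would require losing roughly half the cells by 24 hours, with little further loss. Rhinovirus replicates poorly in macrophages and generally causes little death, so that is unlikely and would be conspicuous under the microscope.

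At challenge, fresh medium removes accumulated cytokines, and the unchallenged wells reveal any continuing secretion. The cell then has two hours to sense bacteria, transcribe and secrete. This samples the early response, so halving could reflect either a delay or a lower final output, although both would be real changes in responsiveness.

The likeliest explanation is that live rhinovirus leaves macrophages less responsive to Haemophilus for at least three days, through a UV-sensitive process requiring more than particle binding, though not necessarily productive replication. The time course can go ahead as planned, with viable cell counts at challenge and a check of whether the other six cytokines are selectively affected. Next, adding 6- and 24-hour collections would distinguish delay from sustained suppression. Measuring IL-6 and IL-8 mRNA, NF-κB and p38 activation, and bacterial uptake would locate the defect, while blocking type I interferon or IL-10 receptors would test for a secreted mediator.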